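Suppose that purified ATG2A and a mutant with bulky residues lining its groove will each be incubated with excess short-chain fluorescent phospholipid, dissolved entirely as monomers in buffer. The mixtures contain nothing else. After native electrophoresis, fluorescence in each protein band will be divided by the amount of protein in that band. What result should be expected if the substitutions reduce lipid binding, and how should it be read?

Model answer. Unequal loading is the obvious concern, but dividing by the protein in each band corrects for it.

The design uses one mutant to report on one activity of a protein that has several. Such designs mislead when the mutation harms a second activity that also feeds the readout. In cellular rescue or liposome transfer assays, an ATG2A mutant that tethers membranes poorly can fail for that reason, and the failure is wrongly assigned wholly to its handling of lipid.

For that to happen, there must be membranes to tether. Here the lipid is monomeric and reaches the protein by diffusion, so bridging contributes nothing to the signal.

Expect less fluorescence per unit of protein in the mutant band. Compare the two ratios across replicate incubations, without a tethering control, and report a lower ratio as reduced binding of this lipid.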